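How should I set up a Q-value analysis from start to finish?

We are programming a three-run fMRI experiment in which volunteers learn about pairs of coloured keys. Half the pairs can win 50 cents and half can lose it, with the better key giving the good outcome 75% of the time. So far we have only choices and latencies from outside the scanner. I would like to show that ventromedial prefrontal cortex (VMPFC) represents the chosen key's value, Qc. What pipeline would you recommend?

**Accepted answer:** Above all, measure confidence on every trial and make Qc compete with it. They rise together and both correlate with VMPFC activity, so leaving confidence out can inflate your value effect. Latencies and accuracy cannot stand in for it.

1. Display the keys for 1.5–3.5 seconds. Reveal the button mapping after a jittered delay to separate evaluation from movement.

2. Following each choice, before feedback, have volunteers report their chance of having chosen the better key (50–100%). Randomise and log the cursor's start.

3. Make honesty pay. On randomly selected trials, draw r between 50% and 100%. If the rating is at least r, award a bonus for a correct choice. Otherwise, award it with probability r.

4. Estimate Qc carefully, since noisy values hand confidence an unfair advantage. Compare plain Q-learning with versions using context-relative outcomes and different learning rates for confirming and disconfirming feedback. The winner should reproduce your learning curves.

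5. Model four events: cue, response (modulated by side), rating (by cursor displacement) and feedback (by prediction error).

6. Establish the conventional effect by modulating the cue with Qc, unchosen value Qu and any context value.

7. Now fit the decisive GLM, with Qc and confidence on one pooled cue regressor and no serial orthogonalisation. Z-score both within participant and run so their weights are comparable. Doing that per condition would erase the gain–loss difference, which VMPFC appears to follow.

8. Using an independent VMPFC mask, test both weights against zero, then against each other with a paired t-test. Claim value coding beyond confidence only if Qc survives.

9. Examine the Qc–confidence correlation, because high overlap blurs both estimates. Refit with condition-specific cue regressors to see whether effects hold within conditions. Also check whether activity follows |Qc − Qu| and the previous rating, which both predict confidence.

Interpret the outcome modestly, as the evidence does not settle which account is right. The signals may coexist, ratings may reflect internal value better than fitted values do, and requesting ratings could change what VMPFC computes.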